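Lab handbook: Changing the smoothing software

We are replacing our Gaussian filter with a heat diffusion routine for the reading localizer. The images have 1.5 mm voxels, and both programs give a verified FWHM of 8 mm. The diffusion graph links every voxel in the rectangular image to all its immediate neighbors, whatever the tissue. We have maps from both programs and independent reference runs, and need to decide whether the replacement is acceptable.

1. Confirm the graph settings. Equal FWHM misleads when cortical cuts or masks leave one smoother fewer voxels to average. Our graph keeps every connection, so diffusion closely approximates the Gaussian and removes essentially as much noise.
2. Compare the programs at 8 mm as usual. An extra Gaussian matched on noise reduction would practically duplicate the existing one.
3. Calculate Dice, correlation and absolute error against the reference, keeping thresholds identical so that only the software differs.
4. Accept the replacement if the scores agree within our usual tolerance.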